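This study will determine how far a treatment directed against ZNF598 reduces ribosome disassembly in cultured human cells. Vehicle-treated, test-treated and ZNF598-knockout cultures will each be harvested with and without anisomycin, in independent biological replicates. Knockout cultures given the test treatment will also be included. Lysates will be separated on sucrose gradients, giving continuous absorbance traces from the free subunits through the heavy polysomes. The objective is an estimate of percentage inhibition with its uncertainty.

The primary outcome will be suppression of the shift from polysomes into both 60S and 80S. Halfmers will be reported separately, because anisomycin induces them without ZNF598 and including them would understate inhibition.

A pilot time course near 500 nM anisomycin will identify when vehicle and knockout differ most. Polysomes, 60S and 80S will each be expressed as a fraction of total ribosomal absorbance, with shoulders separated by a fixed rule. Subtracting the matched unstressed fraction will give Δ, and inhibition will be 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout).

We will average the regions whose control separation clearly exceeds replicate noise, investigate any disagreement between them, and derive uncertainty from biological replicates.

An effect that persists in treated knockout cultures will not be attributed to ZNF598. Shifted unstressed profiles will prompt harringtonine runoff with puromycin labelling, since altered translation can change the response.

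The composite is provisional, resting on genetic deletion in a single cell line. We will therefore verify that our knockout retains more polysomes and accumulates less 60S and 80S than challenged vehicle controls.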